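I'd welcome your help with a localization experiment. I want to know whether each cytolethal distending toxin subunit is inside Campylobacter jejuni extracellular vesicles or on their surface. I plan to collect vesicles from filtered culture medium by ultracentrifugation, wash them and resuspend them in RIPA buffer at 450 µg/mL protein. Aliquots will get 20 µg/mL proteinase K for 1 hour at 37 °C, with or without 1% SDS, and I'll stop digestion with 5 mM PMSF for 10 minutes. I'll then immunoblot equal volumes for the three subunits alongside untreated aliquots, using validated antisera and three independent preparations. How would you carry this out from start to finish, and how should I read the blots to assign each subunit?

A protection assay requires intact membranes in the sample without added SDS. RIPA typically contains 1% nonionic detergent, 0.5% deoxycholate and 0.1% SDS, a large excess over the vesicle lipid. It will disrupt the vesicles, so both digestion conditions will expose their contents. Untreated aliquots cannot correct for this.

Proteinase K itself is unlikely to breach vesicles at 20 µg/mL, because it neither hydrolyses lipids nor crosses bilayers.

As written, susceptible subunits will disappear in both digests and falsely appear external. Instead, resuspend fresh, washed vesicles gently in detergent-free PBS or HEPES saline at 450 µg/mL. Prepare untreated, protease-only, SDS-only and protease-plus-SDS aliquots at matched volumes. Digest for one hour at 37 °C, add fresh 5 mM PMSF to all for ten minutes, then boil immediately in sample buffer. Blot equal volumes for each subunit and a luminal marker, such as periplasmic HtrA, which should survive protease alone and disappear with SDS added.

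A subunit lost with protease alone, while the marker persists, is surface-exposed. One lost only with protease plus SDS is protected, most likely inside, although detergent-dependent unfolding can mimic this, so confirm with mild Triton X-100 lysis. Partial loss suggests both locations, and survival in both digests leaves the location unassigned.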